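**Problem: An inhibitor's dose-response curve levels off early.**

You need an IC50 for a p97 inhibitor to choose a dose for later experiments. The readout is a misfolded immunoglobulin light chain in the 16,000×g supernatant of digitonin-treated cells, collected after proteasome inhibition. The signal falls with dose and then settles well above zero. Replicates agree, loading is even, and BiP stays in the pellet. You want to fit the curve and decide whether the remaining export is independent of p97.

**Possible cause:** The plateau may be light chain inside small vesicles, which do not pellet at 16,000×g. BiP is largely retained in the ER, so its absence does not exclude them. Every point is an upper bound on extracted free protein. Enclosed cargo can mimic inhibitor-resistant export, and it can shift the IC50 if it changes with dose.

**Remedy:** Rebuild the curve from vesicle-free samples. Step 3 makes the largest difference.

1. Incubate about two million cells per dose in 100 µl of isotonic buffer containing 0.01% digitonin for 10 minutes on ice. Adjust the digitonin for your line.
2. Centrifuge for 10 minutes at 16,000×g and 4°C. Retain the pellet and a portion of the supernatant.
3. Centrifuge the rest for 30 minutes at 100,000×g and 4°C. Retain both fractions.
4. Probe all fractions. Accept a final supernatant only if Hsp90 is present and ERGIC-53, PDI and BiP are absent.
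5. Incubate both supernatants with trypsin, beginning at 0.3 mg/ml for one hour at 4°C, without detergent. Include a Triton X-100 control to show that the chain is digestible. For an independent check, immunodeplete without detergent alongside an irrelevant antibody.
6. Scale the signals to cell equivalents, calculate final supernatant / (final supernatant + both pellets), and fit those values against dose.

**Reading the outcome:** If the residual signal sediments and resists trypsin until detergent is added, it was enclosed and does not support another export route. If it remains soluble and accessible, look for signal peptide cleavage, because the chain may never have entered the ER.

**Limits:** Evidence on the size of the vesicle share is only qualitative, so measure it at each dose instead of subtracting a constant. The formula excludes cytosolic aggregates and surface-bound chains, which require protease protection and flotation of the pellets. The IC50 describes accumulation with the proteasome blocked.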